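**Background**

A blot band that survives mutation of a protein's only full Akt motif seems to show that the site was never phosphorylated. That reading is unsafe. Antibodies against this kinase's target motif also recognise partial matches, so sites left off the candidate list can sustain the band.

Synapse counting offers a second case. Insisting on the marker gephyrin excludes real inhibitory synapses, especially small ones and those on cell bodies, and the remaining sample overrepresents large terminals. In both cases, a description of the textbook example has become a condition of admission, and nobody examines what it turns away.

**Exercise**

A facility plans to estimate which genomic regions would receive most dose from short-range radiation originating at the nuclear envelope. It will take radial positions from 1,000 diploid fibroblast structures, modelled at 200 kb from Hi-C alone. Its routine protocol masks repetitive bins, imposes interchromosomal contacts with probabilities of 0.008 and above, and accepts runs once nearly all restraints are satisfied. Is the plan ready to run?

**Solution**

The probability requirement is a condition of admission, like the full motif or the gephyrin spot. Rare contacts between chromosomes correspond to the partial matches and small synapses, being individually unimpressive but substantial in total. Here their removal also affects what remains, because together they locate the chromosomes. Regions will be placed at the wrong depth and assigned the wrong dose. The acceptance test cannot expose this, as it inspects only the restraints that were kept.

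The protocol therefore needs changing. For this design, 0.008 is too strict, and the final interchromosomal cutoff should be about 0.002. Keep those contacts even though each appears in as few as two structures. Introduce them from most to least probable, converging at every stage, and compare radial profiles across the last stages and independent runs. Because this setting derives from idealized maps, verify the positions against withheld lamin DamID or imaging before calculating doses.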